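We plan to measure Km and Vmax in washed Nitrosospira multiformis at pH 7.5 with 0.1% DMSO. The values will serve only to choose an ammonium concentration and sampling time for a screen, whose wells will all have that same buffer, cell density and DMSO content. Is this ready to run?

Best answer: Yes, although a vehicle-only baseline is worth pausing over, since an active vehicle leaves less for a treatment to change. Drug solvents can themselves ease infection in mice, shrinking a drug's apparent benefit.

That misleads when vehicle-treated values are taken to represent untouched ones. DMSO at 0.1% can lower both parameters by a tenth to a third without slowing growth, apparently more here than in Nitrosomonas europaea. Findings vary between labs, so anyone claiming uninhibited kinetics should check solvent-free curves.

You only need the behaviour of cells in your screening mixture, including any solvent effect. Run the curves as planned, and choose a saturating concentration and a time within the linear phase.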